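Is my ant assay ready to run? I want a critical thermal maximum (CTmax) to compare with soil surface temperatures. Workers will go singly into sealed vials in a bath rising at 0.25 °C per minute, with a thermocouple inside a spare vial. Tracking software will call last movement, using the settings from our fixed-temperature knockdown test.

Best answer: Most people would ask whether the vials lag behind the water, but your thermocouple reads the inside temperature.

I'd look instead at reusing a detector's settings under new conditions. Any cutoff misses some weak signals and admits some noise. Misses bring a "last event" forward, false alarms delay it, and changing the conditions can change which wins.

With flies, the same software can score fixed-temperature knockdown far too early yet put ramp CTmax too high, probably because artifacts in warming water register after coma. That evidence is limited to one rig, so for ants it's a suspicion. If it holds, you would exaggerate their safety margin on hot soil.

Establish the direction for the ramp itself. Run dead ants through the whole temperature range and set the threshold from them. Plot live activity against temperature, and watch any endpoint that falls well after the collapse. Then hand-score a subset and calculate automated minus manual values. Wait for that comparison before setting your CTmax beside soil temperatures.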